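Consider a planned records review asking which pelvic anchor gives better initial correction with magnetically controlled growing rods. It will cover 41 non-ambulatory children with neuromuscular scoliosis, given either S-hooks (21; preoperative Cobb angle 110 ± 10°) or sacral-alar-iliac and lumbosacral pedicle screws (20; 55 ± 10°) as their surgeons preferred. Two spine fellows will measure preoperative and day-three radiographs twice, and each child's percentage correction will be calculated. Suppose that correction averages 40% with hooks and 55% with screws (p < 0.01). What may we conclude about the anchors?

The obvious reading is that screws give better initial correction, by 15 percentage points. The small p-value makes chance an unlikely explanation, and Cobb measurement error of roughly 5° is unlikely to create such a gap between group averages.

However, surgeons chose the anchors, and the hook group began with curves twice as large. That would be harmless only if starting severity had little bearing on percentage correction. In practice, very large neuromuscular curves tend to be stiffer, and the distraction that can safely be applied at one operation is limited. Both push the hook group towards a lower percentage, even if the anchors perform identically.

The choice of scale also matters. Correcting 110° by 40% removes about 44°, while correcting 55° by 55% removes about 30°. Screws therefore lead in percentage and hooks lead in degrees, and neither comparison isolates the anchor.

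Could statistical adjustment rescue it? The baseline means are 5.5 standard deviations apart, with most hook curves between 90° and 130° and most screw curves between 35° and 75°. There are essentially no comparable children to match, and regression would rest on extrapolation.

We may conclude only that children with moderate curves given screws achieved greater percentage correction than children with severe curves given hooks. The review cannot tell us which anchor is better. That requires both anchors to be used in curves of similar size and flexibility.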